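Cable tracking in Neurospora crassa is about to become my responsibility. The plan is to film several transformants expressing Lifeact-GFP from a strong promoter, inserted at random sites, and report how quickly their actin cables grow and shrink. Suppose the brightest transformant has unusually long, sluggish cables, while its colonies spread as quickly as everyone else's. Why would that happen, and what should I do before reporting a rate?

I should use the lowest Lifeact expression that I can track, and confirm the rate at a second dose. Any actin-binding probe can disturb actin when it is abundant. In Aspergillus nidulans with ectopic alcA-driven Lifeact, excess probe stabilizes cables, and growth on glycerol can make them abnormally long and about sixfold slower while colony size stays normal. How Lifeact stabilizes them isn't established, although competition with native actin-binding proteins is possible. In my Neurospora transformant, excess probe is a suspect that I still have to test.

In A. nidulans, 2% threonine plus 0.01% glucose lowers expression below the glycerol level and, in the strain where it is known to work, largely restores dynamics. I have another species and another promoter, so I can't assume that recipe transfers. These are my steps.

1. I'll rank transformants by tip fluorescence at identical microscope settings and choose several that clearly differ, including the faintest with trackable cables. If all are bright, I'll use a weaker promoter. Turning down the laser would leave the dose unchanged.
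2. I'll grow them under the same conditions and look for swollen tips or extra branches, without taking normal shape as proof of normal actin.
3. I'll begin with one frame every 100–200 ms for 30–60 s, and measure lengths and rates only for cables in focus.
4. If I can get a strain with GFP-tropomyosin near its native level, I'll film it separately as a reference. Two markers in one cell could agree simply because both label the same stabilized cables.
5. I'll compare rates with brightness, and check whether two clearly different low doses agree.

If cables stay slow, or disappear before they speed up, I'll try a verified single-copy transformant or change markers. If dimmer cables are faster and shorter, I'll drop the bright transformant and report the rate from the dimmest trackable one, confirmed at a second dose.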